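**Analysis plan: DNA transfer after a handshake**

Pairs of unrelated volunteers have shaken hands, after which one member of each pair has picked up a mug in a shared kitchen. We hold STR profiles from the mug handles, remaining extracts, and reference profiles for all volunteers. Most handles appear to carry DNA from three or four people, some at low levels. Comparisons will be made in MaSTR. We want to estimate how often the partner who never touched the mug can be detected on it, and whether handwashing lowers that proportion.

Every detection will rest on the Overall LR, because false inclusions would raise the apparent transfer rate and could hide an effect of washing.

1. We will verify that our version calculates Overall LR = (1/N) × Σᵢ Πₗ LR(i,l) for N unrelated unknowns, where LR(i,l) places the partner in position i at locus l. Despite its "sub-sub-source" label, this tests for contribution in any position, held constant across the profile. The Simple ("sub-source") LR drops that constraint. With a surplus contributor, it can be expected to exceed 1 even when nothing was transferred.

2. We will analyse mixtures of known composition at the true count, one fewer and one more, recording both LRs for donors and non-donors. Existing evidence on overcounting is limited and supplies no error rate for our conditions.

3. We will compare many simulated non-contributors under each model. At most about 1/x should reach an LR of x. Values consistently above 1 will be investigated before any handles are scored.

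4. We will fix a detection threshold from those checks and name the data column "Overall LR".

5. We will interpret each handle at every plausible count. Simply choosing the lowest could exclude the faint donors we are looking for. A steady result for the mug's main user will not be taken as confirming the count.

6. We will repeat runs, expecting agreement within roughly tenfold. Trace extracts will be reamplified where possible, since dropout can move an LR by many orders of magnitude.

7. We will calculate the proportion of handles meeting the threshold in the washed and unwashed groups. Each proportion will be given twice, first counting handles that qualify under every plausible contributor number and then counting those that qualify under any. If the conclusion about washing differs between these, we will say so.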